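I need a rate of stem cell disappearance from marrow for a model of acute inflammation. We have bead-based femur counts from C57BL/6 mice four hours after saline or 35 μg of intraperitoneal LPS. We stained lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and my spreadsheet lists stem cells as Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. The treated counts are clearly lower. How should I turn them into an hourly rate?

Recount before fitting. LPS sharply lowers CD201 by four hours, so your model would treat dimmer cells as departed cells. Gate both groups as live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, and repeat the bead conversion. Then calculate the net hourly loss rate as −ln(treated count ÷ control count) ÷ 4. Expect a value near zero, and model the CD201⁺ fraction as its own variable. Evidence for stable counts is slim and confined to your conditions, so check your totals and run a time course before extrapolating.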